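Transgenic plants chosen for intense color from a pigment reporter can grow well, make yellow pollen, and still set almost no seed. This happens in lettuce primary transformants expressing the RUBY betalain reporter from the strong lettuce ubiquitin promoter. Uniformly deep red plants set selfed seed less often than patchy or green ones, and give only about 0–50 seeds each. If you keep just the reddest plants and leave them to self, you can lose lines after months of work. Whenever you need progeny, treat uniform deep red as a warning, however healthy the plant looks.

The failure lies at least partly on the male side: in crosses, red plants set seed with wild-type pollen but fail as pollen donors. The metabolic cost of making so much pigment is a possible explanation. Alternatively, strong expressers fresh from tissue culture may have generally poor fertility, on the female side too.

To get progeny from a red plant, use it as the mother. Wipe wild-type pollen onto its stigmas, tag those heads, and collect seed about two weeks later. This gives seed even on plants that self poorly, although it is not known to outyield selfing or restore a normal harvest.

Have wild-type plants in bloom so that you can check at first flowering. On a few red plants and green plants raised alongside, tag about ten selfed and ten crossed heads each, then count filled seed per head two to three weeks later. Plan your progeny numbers from those counts.

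If you are still choosing a construct and seed matters more than intensity, the first thing to try is the weaker Arabidopsis ubiquitin 10 promoter with the pea RBCS terminator. It gives pink plants, which usually set seed, as well as deep red ones, which do not always survive and yield seed. It is not known to improve overall yield, so run the same check.

The harm varies with cultivar and generation. In one cultivar, red primary transformants with the strong cassette grow well and seed poorly, while in another they die before maturity. In both, some uniformly red plants of the next generation survive and self. The 0–50 figure is therefore no forecast for other generations, cultivars, cassettes or species. In those, check survival and seed set before relying on your reddest plants.

Patchy plants with the strong cassette are probably silencing the transgene, but can still give uniformly red offspring. When you need the next generation, keep them as a backup, and give the deep red plants wild-type pollen until your counts show that selfing will supply enough seed.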